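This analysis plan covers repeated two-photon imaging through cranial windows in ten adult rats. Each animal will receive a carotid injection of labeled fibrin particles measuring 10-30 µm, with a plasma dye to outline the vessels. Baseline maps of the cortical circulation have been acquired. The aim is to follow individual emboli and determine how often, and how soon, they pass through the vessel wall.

The natural first choice is to revisit each embolus daily, as one could in mice. In rats, however, such clots can disappear from lumen and tissue alike before the next day's session, so daily visits could miss every event.

We will therefore image from the moment of injection, provisionally returning at 1, 3, 6 and 24 hours. Because rapid clearance has limited support, the first animals will serve to adjust these intervals.

The injectate will include a sparse, known quantity of spectrally distinct polystyrene microspheres. Animals with almost none in the brain will be excluded as delivery failures. Within fixed imaging volumes, retention will be calculated as the current clot-to-microsphere ratio divided by the initial ratio, with fragmentation flagged as an upward bias.

A crossing will be recorded only when fibrin is seen passing through or lying beyond the wall. A clot that vanishes between sessions will be recorded as lost by an unknown route. Sessions on later days will follow microsphere extravasation, whose rate will not be applied to fibrin.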